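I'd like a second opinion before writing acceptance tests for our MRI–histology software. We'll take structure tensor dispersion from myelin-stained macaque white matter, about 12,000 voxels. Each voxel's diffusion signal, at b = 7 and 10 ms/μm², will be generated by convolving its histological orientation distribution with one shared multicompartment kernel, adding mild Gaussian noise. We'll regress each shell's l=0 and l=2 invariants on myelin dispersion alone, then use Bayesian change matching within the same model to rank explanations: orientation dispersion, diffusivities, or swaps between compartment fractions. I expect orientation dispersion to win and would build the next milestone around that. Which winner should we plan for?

What pattern will the regression see? Convolution multiplies each harmonic order of the orientation distribution by the matching kernel coefficient. Normalized distributions all have the same l=0 term, and your kernel is shared. So I expect flat l=0 in both shells, with l=2 magnitude falling as dispersion rises.

Could another change imitate that? Higher radial diffusivity lowers l=2, but it also lowers the spherical mean. Lower axial diffusivity raises the mean. Trading axonal water for another compartment shifts it strongly at these b values. What about swapping extra-axonal and free water? Both are heavily attenuated, so the mean barely moves. But l=2 barely moves either, and enlarging the swap enlarges both effects. A tuned combination might cancel in the mean, but you are ranking separate explanations. With 12,000 voxels and mild noise, I expect them to be distinguishable.

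Could the dispersion effect go unseen? In real tissue, sectioning hides through-plane spread, and misregistration weakens slopes. Here the same histology supplies both predictor and signal, so those errors cannot disconnect them. Crossings may bend the relationship, but should not erase it. Could axon density vary with dispersion and add a false slope? The shared kernel excludes that. Gaussian noise also adds no Rician floor to the mean.

I would plan for orientation dispersion to win, with high confidence. Write the acceptance test around that ranking, with l=0 slopes near zero and negative l=2 slopes, and proceed with the milestone.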